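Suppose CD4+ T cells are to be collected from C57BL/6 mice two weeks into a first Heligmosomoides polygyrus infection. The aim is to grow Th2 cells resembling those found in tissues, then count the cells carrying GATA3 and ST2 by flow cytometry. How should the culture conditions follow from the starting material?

Abundant GATA3 after standard polarization looks like success, but almost none of those cells carry ST2. Infection has already supplied priming, so IL-2 plus IL-33 suffices to generate ST2+ Th2 cells. Polarizing with anti-CD3/CD28 lowers their frequency and number, even with IL-33 present. It follows that you should omit anti-CD3/CD28, IL-4 and anti-IFN-γ. Culture 0.5 million cells/mL for five days in 100 U/mL human IL-2 and 25 ng/mL IL-33. For greater yield, add IL-25 and TSLP together at 25 ng/mL each, since neither helps singly.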